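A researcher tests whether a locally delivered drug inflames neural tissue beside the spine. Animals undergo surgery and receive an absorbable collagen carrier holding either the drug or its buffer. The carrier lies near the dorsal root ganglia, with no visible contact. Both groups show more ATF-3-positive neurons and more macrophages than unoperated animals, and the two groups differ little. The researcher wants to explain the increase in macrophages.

**Question 1. Does the ATF-3 result establish that the operation brought in the macrophages?**

It does not. ATF-3 reports neuronal injury or stress, and surgery by itself can induce it just as strongly while leaving fewer macrophages than surgery with a carrier. Both groups received buffer-soaked collagen, which macrophages clear and which can recruit them to neighboring ganglia and nerves even without evident contact. Crediting everything to the operation risks exaggerating its role and hiding that of the implant. For now, the researcher should report an increase in both implanted groups with no detectable added drug effect, naming the carrier as a likely contributor that this design cannot distinguish from surgery.

**Question 2. How should the experiment be run to distinguish them?**

The essential addition is a group given the same surgical exposure and no carrier (S). It joins the baseline (B), vehicle carrier (V) and drug carrier (D) groups. Neither unoperated animals nor the opposite side can stand in for S.

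Sample at roughly 1, 3 and 7 days to cover early injury, inflammatory transcription and later cell accumulation. Count ED1-positive cells per unit area in ganglion and nerve, since bulk CD68 mRNA may be less sensitive. For every outcome, S − B estimates surgery, V − S estimates the implant, and D − V estimates the added drug. If V and S have similar ATF-3 but V has more macrophages, surgical injury is insufficient to explain them.

**Question 3. What would remain uncertain after that result?**

The cells might be harmless. Arrival after pain has eased, without inflammatory gene enrichment, would be consistent with resorption or repair. Isolating the buffer's role requires a saline-soaked carrier, and testing a drug–carrier interaction requires drug without carrier. Finally, the supporting evidence is narrow and may not apply inside the disc space, so V − S should be measured for each material and site.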